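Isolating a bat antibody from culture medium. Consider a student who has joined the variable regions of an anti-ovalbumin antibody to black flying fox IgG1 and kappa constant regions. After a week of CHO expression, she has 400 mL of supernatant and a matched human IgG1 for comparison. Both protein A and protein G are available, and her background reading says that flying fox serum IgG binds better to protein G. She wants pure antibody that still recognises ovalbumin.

She should begin with protein A. Although flying fox serum IgG prefers protein G, recombinant black flying fox IgG1 can be purified in functional form on either. Serum may contain subclasses with different preferences, which is a plausible but untested explanation. Nor is protein G automatically safer, as it typically needs elution at pH 2.7 rather than 3.0.

1. Establish the construct's subclass, and ask whether each binding claim concerns that subclass or whole serum. This step matters most.
2. If the Fc is untested, align it with human IgG1 and compare the protein A and G contact residues at the CH2–CH3 junction. A largely conserved footprint warrants trying that resin, despite a few substitutions.
3. Clarify the supernatant, save a sample, and load the rest onto protein A. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4.
4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS.
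5. Compare heavy chain in the load, flow-through and eluate. Excess free light chain can make successful capture look like failure. Move to protein G if substantial intact antibody remains unbound despite loading below capacity.
6. Look for bands near 50 and 25 kDa on a reducing gel. The bat heavy chain may run slightly larger than the human one, and the light chain slightly smaller. The intact antibody, about 145 kDa, should match human IgG1 on size exclusion.
7. Confirm ovalbumin binding with a secondary antibody tested against the construct, since anti-bat reagents vary. A signal below the human control may reflect the different secondaries and does not alone demonstrate damage.

The supporting evidence is limited to one bat subclass and does not establish equal yield or capacity, so she should measure her own recovery. For total IgG from flying fox serum, protein G remains better supported.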